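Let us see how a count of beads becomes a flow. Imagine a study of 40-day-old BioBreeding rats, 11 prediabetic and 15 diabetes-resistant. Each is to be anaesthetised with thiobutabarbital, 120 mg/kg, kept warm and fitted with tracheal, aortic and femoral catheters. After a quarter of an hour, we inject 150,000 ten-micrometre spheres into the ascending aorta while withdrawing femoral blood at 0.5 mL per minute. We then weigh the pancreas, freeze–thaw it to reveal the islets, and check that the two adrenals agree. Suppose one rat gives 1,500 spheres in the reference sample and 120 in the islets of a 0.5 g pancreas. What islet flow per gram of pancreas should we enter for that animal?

I picture a sphere entering the ascending aorta. It mixes with the blood, travels down a branch in proportion to flow and lodges in a capillary within seconds. The femoral syringe acts as an artificial organ with a known flow. Once the sphere is trapped, the measurement is fixed, so later excision and freeze–thawing reveal its position without changing the flow it recorded.

What has the rat experienced by then? It has had anaesthesia, surgery and fifteen minutes to settle, with its temperature and airway supported. Its pressure could differ from that of the other group, and a substantial, consistent difference could affect the comparison. But at 40 days these prediabetic animals should not yet be dehydrated or ketotic, and both groups receive the same handling, so I have no particular reason to expect one. I would record pressure through the arterial catheter. Even an unusual pressure would leave the calculation valid for the flow at that moment.

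Could the measurement itself disturb the islets? There are only 120 spheres among some thousands of islets, each with many capillaries, so obstruction should be negligible. A minute's withdrawal takes 0.5 mL from a blood volume of roughly 8–10 mL, and most spheres lodge before much has been removed. As a check, the reference contains 1% of the injected spheres, implying a cardiac output of 50 mL per minute, which is plausible for a young rat. Agreement between the adrenals would support adequate mixing.

Islet flow is therefore 120 divided by 1,500, multiplied by 0.5 mL per minute, giving 0.040 mL per minute for the whole pancreas. Dividing by 0.5 g, I would enter 0.080 mL per minute per gram of pancreas, or 80 μL per minute per gram, with a counting uncertainty of roughly 10%.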